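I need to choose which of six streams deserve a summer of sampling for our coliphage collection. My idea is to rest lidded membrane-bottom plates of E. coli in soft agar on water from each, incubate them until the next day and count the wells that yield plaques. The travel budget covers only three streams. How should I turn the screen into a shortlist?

Most people would rank the streams by positive wells and drop those with none. With loose lids, that could eliminate streams that contain the phages you want. Lambda grown on E. coli overnight at 37 °C is recovered from soft-agar wells sealed with adhesive PCR film, but not from loosely lidded ones. Broth gives phage under both covers, with lower titres under the lid.

Settle the cover before ranking anything. The advantage may differ with your strain and incubator, so rest a plate on a known phage at 10^6 PFU/mL, with half under film and half under a lid. Give each half replicate wells of host in broth, host in 0.5% agar and medium alone. Afterwards, check broth volumes, mix the agar with phage buffer, and filter and titre wells individually. Enrichment means exceeding the medium-only wells, which collect phage by diffusion.

Unless the lid does at least as well after allowing for lost volume, screen all six streams under film. Replace any lidded negatives with sealed repeats, then choose the three streams that most consistently give confirmed phages.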